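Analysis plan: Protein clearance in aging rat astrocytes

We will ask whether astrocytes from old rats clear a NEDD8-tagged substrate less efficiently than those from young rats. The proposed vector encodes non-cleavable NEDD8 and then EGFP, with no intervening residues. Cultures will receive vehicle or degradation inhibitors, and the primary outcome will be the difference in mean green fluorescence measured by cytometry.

A cell's signal arises from the amount of reporter multiplied by its brightness. Abutting NEDD8 and EGFP largely extinguishes that brightness in mammalian cells, which could conceal an age effect. We will therefore separate them with eight residues, expecting restored fluorescence and continued rapid clearance. Because this remedy is unverified in rat astrocytes, both age groups will undergo ubiquitin E1 inhibition with matched cytometry and immunoblots. Brightness will equal fluorescence change divided by band intensity change. If it is severalfold below that of a proven destabilized GFP blotted alongside, immunoblots will supply the primary outcome.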